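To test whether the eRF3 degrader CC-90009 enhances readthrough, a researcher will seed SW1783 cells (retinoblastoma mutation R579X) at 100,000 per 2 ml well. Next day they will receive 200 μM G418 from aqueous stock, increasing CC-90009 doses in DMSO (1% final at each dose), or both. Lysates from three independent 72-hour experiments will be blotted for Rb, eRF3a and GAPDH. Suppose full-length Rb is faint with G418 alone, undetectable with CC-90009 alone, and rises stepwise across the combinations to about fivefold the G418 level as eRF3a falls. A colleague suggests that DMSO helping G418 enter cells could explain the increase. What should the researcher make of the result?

Let's follow the signal from the medium to the band. G418 enters the cell, binds ribosomes and occasionally lets a near-cognate tRNA read the stop at codon 579. That tRNA competes with termination by eRF1 and eRF3. Removing eRF3a should improve its odds, and may also spare the transcript from nonsense-mediated decay. The completed Rb accumulates over 72 hours, and we separate it by size from the truncated product.

The colleague's suggestion acts at the entry step. G418 is highly charged and enters cells poorly, and if the G418-only wells received no solvent, DMSO is a real difference between them and the combinations. But every combination contains the same 1% DMSO and the same 200 μM G418. Any help with entry should therefore be the same at each dose, giving us a constant boost. It cannot produce a staircase that follows CC-90009 dose and eRF3a loss. At most it could contribute to the first step, from G418 alone to the lowest combination, and 1% is well below the concentrations usually needed to permeabilise membranes appreciably.

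At the other end, could we be misled by the blot? Depleting eRF3a can slow growth, but with comparable protein loading, abundant and long-lived GAPDH would have to fall severalfold to create this rise through normalisation. We would see that directly. The faint G418 band does make the exact ratio approximate, without undermining the trend.

We should read this as dose-dependent enhancement of G418-induced readthrough by CC-90009, yielding roughly fivefold more full-length Rb, consistent with eRF3a depletion. CC-90009 alone gives no detectable product under these conditions. A G418 plus 1% DMSO lane, if not already included, would refine the fold figure, but the solvent does not explain the dose response.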